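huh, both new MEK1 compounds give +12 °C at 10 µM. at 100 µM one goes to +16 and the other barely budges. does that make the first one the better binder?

Not necessarily. My bet is that the second compound is running out of solubility. Tm normally keeps rising with free ligand even after the site is saturated, so another 4 °C for tenfold more compound is ordinary, and the plateau is the thing to explain. The matching shifts at 10 µM suggest broadly similar binding near the melting temperature.

I'd check in this order:

1. Spin both compounds at 10 and 100 µM in assay buffer and measure the supernatants by UV or HPLC. If the second falls short, use only doses below its solubility limit.
2. Run compound plus dye without protein, and inspect the raw melts. Fluorescence or quenching can distort Tm, in which case drop the affected doses.
3. Run twofold dilutions from 100 to about 0.2 µM at constant DMSO, and fit with a model that includes protein concentration. If the second stays soluble but flattens or turns downward, it may also bind unfolded MEK1, so compare the rising portions. If it flattens right at one compound per protein, it could be covalent, or possibly a very tight binder that dissociates too slowly to equilibrate during heating. Fitting that plateau would understate its binding, so check reversibility and off-rate instead.

To pick a winner, use SPR or a MEK1 activity assay, since equal shifts can hide different affinities at 25 or 37 °C. Keep the phosphorylation state and nucleotide conditions the same for both, because many allosteric MEK inhibitors bind differently with Mg-ATP present.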